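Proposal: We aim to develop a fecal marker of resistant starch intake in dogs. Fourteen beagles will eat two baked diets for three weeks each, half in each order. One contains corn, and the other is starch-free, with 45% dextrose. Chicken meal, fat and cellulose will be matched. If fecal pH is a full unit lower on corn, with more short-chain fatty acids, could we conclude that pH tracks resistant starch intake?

Review: Drift over time is the usual objection, but your balanced order deals with that. My concern is that your zero point is made by adding a great deal of something else. When a replacement disturbs the subjects, a marker can separate the groups perfectly while responding only to the disturbance.

Here the replacement is dextrose, which at 45% can give dogs diarrhea, probably by drawing water into the intestine. High fecal pH, low fatty acids and an altered microbiota can come with it. Your marker of starch intake might therefore be a marker of not having diarrhea.

So that result alone would not support the conclusion. Findings vary among laboratories, so check your own dogs by tabulating stool scores, fecal dry matter, intake and weight change before looking at pH. If the control causes diarrhea, these two diets cannot determine the resistant starch effect. I would make the baseline from the corn recipe, thoroughly extruded and piloted for tolerance, and calibrate across several assayed levels using only tolerated diets. Be prepared for a weak signal, since even a fourfold range may barely move total fatty acids or microbiota.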